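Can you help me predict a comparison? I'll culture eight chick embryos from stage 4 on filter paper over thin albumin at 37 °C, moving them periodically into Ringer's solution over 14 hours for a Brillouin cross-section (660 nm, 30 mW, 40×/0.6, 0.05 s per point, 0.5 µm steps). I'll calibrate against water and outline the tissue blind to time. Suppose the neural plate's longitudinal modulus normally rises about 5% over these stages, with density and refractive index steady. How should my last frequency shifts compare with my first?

At constant density and refractive index, the Brillouin shift scales with the square root of the longitudinal modulus, so a 5% stiffening gives about a 2.5% rise. In backscattering at 660 nm, warm water gives roughly 6.1 GHz and soft embryonic tissue perhaps 6.3 GHz. The expected change is therefore about 150 MHz, against a typical precision near 10 MHz.

Repeated illumination or culture could conceivably alter the tissue. Each point receives 1.5 mJ, but water absorbs only about 0.4 per metre at this wavelength, giving focal heating of a few hundredths of a degree. Even tenfold greater absorption in tissue would leave it below a degree, and heat leaves the focus far faster than the 50 ms dwell. Red light is also weakly photochemical in this unpigmented tissue. Filter paper culture maintains membrane tension and ordinarily supports neurulation over 14 hours, with ample nutrients in the embryo and albumin. Normal folding and somite formation would confirm that neither stress matters much.

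Bath temperature moves the shift by roughly 7 to 10 MHz per degree. A one-degree drift is therefore small beside the signal, and erasing the rise would require the last bath to be about 15 degrees colder than the first. Consistently warmed Ringer's solution and water calibration at a known temperature cover this.

Scanning takes appreciable time: a section of 100 by 50 µm contains 20,000 points and needs about 17 minutes. Development adds only around 3 MHz in that interval, and even an hour-long scan would span only about 11 MHz, so the first and last measurements remain well separated.

The last shifts should be about 2.5% higher than the first, roughly 0.15 GHz, for example rising from 6.30 to about 6.45 GHz. That change should be readily resolved and should reflect normal developmental stiffening.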